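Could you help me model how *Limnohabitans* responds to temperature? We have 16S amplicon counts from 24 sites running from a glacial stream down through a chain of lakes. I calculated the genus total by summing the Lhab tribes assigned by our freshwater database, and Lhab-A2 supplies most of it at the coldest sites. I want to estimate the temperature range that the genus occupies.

Verify the genus total before fitting anything. The Lhab-A2 label appears to cover both *Limnohabitans* and *Polaromonas* relatives known mostly from snow, ice and arctic streams. Pooling them could give *Limnohabitans* an apparent cold tolerance that belongs to another lineage. You cannot sort them by site, because they can share mountain lakes.

The database alignment may itself conceal the division. Take your variants, references spanning the tribes, and long sequences from cultured representatives of all surrounding genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. Clear their gaps and align the whole set anew with MAFFT.

Compute maximum likelihood and Bayesian trees with a model chosen from the data, then repeat at amplicon length and with the database alignment. Count a variant as *Limnohabitans* only if its realigned placement is supported across lengths and any covered probe sites agree. For Lhab-A2, that means carrying the R-BT065 and Rho-BAL47 targets.

Now fit temperature against the corrected totals, with and without unresolved variants such as Lhab-A4. If the cold limit depends on those variants, report it as uncertain.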